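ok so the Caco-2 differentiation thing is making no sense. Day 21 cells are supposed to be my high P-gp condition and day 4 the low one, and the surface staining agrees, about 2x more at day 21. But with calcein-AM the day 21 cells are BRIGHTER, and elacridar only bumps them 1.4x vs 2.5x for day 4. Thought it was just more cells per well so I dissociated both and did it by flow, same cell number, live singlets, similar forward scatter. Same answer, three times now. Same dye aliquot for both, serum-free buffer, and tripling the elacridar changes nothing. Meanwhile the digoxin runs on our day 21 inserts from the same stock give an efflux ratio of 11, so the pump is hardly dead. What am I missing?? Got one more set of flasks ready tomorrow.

My best bet is higher esterase activity at day 21. P-gp has to catch calcein-AM before it is cleaved, so faster hydrolysis gives both brighter cells and a smaller elacridar shift, even with more pump. Digoxin needs no cleavage, so it wouldn't be affected.

Tomorrow, split each suspension three ways. Lyse equal cell numbers in 0.1% Triton without protease inhibitors, add calcein-AM, and compare initial slopes against a lysate-free blank. A steeper day 21 slope supports esterases.

Use the second portion for rhodamine 123, which bypasses them. Load at about 0.5 µM for 30 minutes, wash cold, and chase for 60 minutes at 37 °C with or without elacridar. Normalize to each sample's time zero, since mitochondrial loading may differ. Greater elacridar-sensitive loss at day 21 would pin this on calcein-AM.

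With the third, titrate calcein-AM from 0.05 to 1 µM. If the shift recovers at low concentrations, you were swamping the pump.

If rhodamine also favors day 4, suspect the preparation. Day 21 cells need harsher dissociation, and cells from flasks may differ from those on inserts. Repeat on intact monolayers with apical dye, and rely on digoxin with and without elacridar for day 21 function.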